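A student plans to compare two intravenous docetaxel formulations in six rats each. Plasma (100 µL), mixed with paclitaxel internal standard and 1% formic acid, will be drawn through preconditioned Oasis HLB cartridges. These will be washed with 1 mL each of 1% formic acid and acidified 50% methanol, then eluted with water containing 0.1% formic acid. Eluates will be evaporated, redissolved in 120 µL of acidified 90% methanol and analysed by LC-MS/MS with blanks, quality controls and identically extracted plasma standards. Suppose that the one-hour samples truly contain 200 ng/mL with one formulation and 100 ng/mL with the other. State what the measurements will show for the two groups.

Oasis HLB is a reversed-phase sorbent that holds hydrophobic compounds from water and releases them into a strong organic solvent. Docetaxel and paclitaxel are hydrophobic and essentially neutral, so they bind during loading and largely stay bound through the 50% methanol wash. Water with 0.1% formic acid is a much weaker eluent than that wash, so both remain on the cartridge. Adding 90% methanol to the dried eluate cannot recover drug that never reached the tube.

An internal standard and identically extracted calibrators normally correct for partial extraction losses. Here the loss is virtually complete for all of them, leaving no usable peak ratio or calibration curve.

Both groups will therefore show essentially no docetaxel or paclitaxel peaks and will resemble the blanks. The standards and quality controls will fail too, so no concentrations can be reported, and the true twofold difference will be invisible. The student should elute with methanol or acidified methanol and confirm recovery from spiked plasma before using the rat samples.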